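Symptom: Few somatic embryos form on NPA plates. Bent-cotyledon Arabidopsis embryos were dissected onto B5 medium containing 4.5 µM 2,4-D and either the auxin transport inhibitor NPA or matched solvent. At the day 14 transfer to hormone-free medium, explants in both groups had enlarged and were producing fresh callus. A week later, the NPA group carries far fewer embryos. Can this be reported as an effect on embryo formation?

Yes. Score the plates as usual and report the reduction.

A low count becomes misleading when treatment kills the starting tissue. That can happen when freshly dissected Arabidopsis embryos go straight onto the auxin biosynthesis inhibitor yucasin, which is why they are given one day without it first. That warning rests on one laboratory's observation and does not cover every inhibitor. Here the compound is NPA, which can be applied from dissection, and the treated explants were still growing after two weeks. There is no reason to repeat the experiment with a delayed start.

1. For each plate, divide the number of explants bearing embryos by the number plated, and record the embryos per explant.
2. Compare NPA with solvent, treating plates as the replicates.
3. List survival and callus growth beside the yields, so that readers can see the tissue was alive.

State that NPA reduced somatic embryo formation in growing explants at the dose used. The final count alone does not identify which stage of development was affected.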